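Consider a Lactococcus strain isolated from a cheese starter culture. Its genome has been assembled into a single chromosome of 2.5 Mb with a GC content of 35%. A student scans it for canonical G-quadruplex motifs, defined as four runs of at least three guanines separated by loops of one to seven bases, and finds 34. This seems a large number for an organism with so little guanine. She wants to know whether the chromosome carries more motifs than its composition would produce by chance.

The answer depends chiefly on the distance over which the sequence is randomized. Chance motifs become much more frequent as guanine content rises, and in low-GC genomes motifs often lie in G-rich patches a kilobase or more across. Shuffling the whole chromosome disperses those patches and sets the expectation too low. Preserving longer words does not by itself repair this.

Begin with a baseline of about 1,000 whole-chromosome shuffles that preserve dinucleotide counts. Then build the null on which the conclusion will rest. Divide the chromosome into non-overlapping 1-kb windows, shuffle each while preserving its dinucleotides, and rejoin them in order before scanning. Make about 1,000 such genomes. Expect many baseline enrichments, even very large ones, to disappear.

Repeat with 200-bp windows, since 1 kb is a working choice and not a proven optimum. Small windows can absorb real signal, because a motif supplies some of their guanines.

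Scan both strands of every sequence with identical settings. For each null, calculate p = (1 + shuffles with at least the observed count)/(1 + total shuffles). Report raw counts and log2((observed + 0.5)/(null mean + 0.5)), which is steadier than a plain ratio when expectations are tiny.

Next, look for patches directly. Mask the motifs, measure the density of runs of three or more guanines in 200-bp bins out to 1 kb, and divide by the genome average. Values well above one show that the baseline is inadequate. Also find motifs whose sequence recurs, and retest with each counted once.

An excess that vanishes locally is shared with the surrounding DNA, although the motifs may still function. One that survives does not establish selection. For that, align orthologous regions from close relatives and ask whether guanine runs inside motifs stay intact more often than other runs in those regions. Neither outcome demonstrates folding in cells.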